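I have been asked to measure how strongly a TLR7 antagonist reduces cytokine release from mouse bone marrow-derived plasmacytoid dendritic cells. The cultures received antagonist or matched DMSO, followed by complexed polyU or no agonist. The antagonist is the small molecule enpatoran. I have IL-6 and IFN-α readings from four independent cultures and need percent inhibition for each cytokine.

Could my reference wells be misleading? That happens with the oligonucleotide antagonist IRS661, whose conventional 15-mer control can itself stimulate these cells and exaggerate inhibition. There I would use an equimolar scramble, checked on every cytokine with and without agonist. But enpatoran is a small molecule, and my reference is matched DMSO, so no control oligo is involved. I will proceed as usual. For each culture and cytokine, I will subtract the unstimulated vehicle baseline from both responses and calculate 100 × [1 − (antagonist response / vehicle response)].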